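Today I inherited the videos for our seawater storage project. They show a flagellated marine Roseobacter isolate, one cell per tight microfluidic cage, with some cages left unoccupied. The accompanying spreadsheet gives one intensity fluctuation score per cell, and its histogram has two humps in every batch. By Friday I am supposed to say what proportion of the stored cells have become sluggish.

First I must follow each cell through time, dividing its intensity SD in moving 5-second windows by an unoccupied cage's SD. Caged swimmers can alternate between active and quiet spells, so the spreadsheet's lower hump may include capable cells in every batch. The traces will show whether this isolate alternates. If the windows form two levels, I'll split them at the crossing of two weighted Gaussians. I'll count only cells that are almost always quiet as sluggish, give the duration observed, and keep the average share of quiet time as its own number.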